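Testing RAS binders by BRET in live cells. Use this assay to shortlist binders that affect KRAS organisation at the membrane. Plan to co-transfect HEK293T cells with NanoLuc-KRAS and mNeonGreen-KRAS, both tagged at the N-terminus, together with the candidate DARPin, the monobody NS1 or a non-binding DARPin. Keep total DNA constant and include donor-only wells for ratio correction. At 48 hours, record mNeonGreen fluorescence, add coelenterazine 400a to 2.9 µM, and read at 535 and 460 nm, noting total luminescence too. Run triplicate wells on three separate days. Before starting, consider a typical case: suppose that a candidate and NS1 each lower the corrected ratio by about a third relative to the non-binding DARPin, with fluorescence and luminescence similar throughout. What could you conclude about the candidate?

BRET requires donor and acceptor to lie within roughly 10 nm, so the corrected ratio reports how closely tagged KRAS molecules pack. The N-terminal tags leave the C-terminal membrane anchor free to be processed normally.

The ratio could also fall if co-expressing a binder simply reduced the amount of mNeonGreen-KRAS, leaving fewer acceptors around each donor. That would show up as lower directly excited fluorescence, however, and both fluorescence and luminescence are similar across conditions. Expression changes therefore cannot reasonably explain a drop of a third. The non-binding DARPin controls for the burden of making an extra protein, and donor-only wells correct for NanoLuc emission spilling into the 535 nm channel. NS1, which interferes with RAS nanoclustering, confirms that the assay responds in the expected direction.

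Given a consistent drop across the three days, the candidate reduces KRAS-to-KRAS BRET about as much as NS1 under these conditions, as expected for a binder that disturbs clustering or membrane association. Shortlist it as affecting KRAS organisation at the membrane.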